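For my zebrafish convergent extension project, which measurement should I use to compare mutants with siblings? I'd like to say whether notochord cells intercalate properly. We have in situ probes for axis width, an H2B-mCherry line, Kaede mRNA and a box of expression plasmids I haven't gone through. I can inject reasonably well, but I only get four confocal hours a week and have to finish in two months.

Measure notochord width in cells, using fixed embryos with labeled outlines. Intercalation narrows the notochord toward a single file, so this count addresses your question, and fixed samples can wait for your confocal slot.

Search the plasmid box for a membrane GFP, such as GFP-CAAX or Lyn-GFP in pCS2+. If nothing turns up this week, use green phalloidin, which needs no injection.

- Inject 50 to 100 pg of membrane GFP mRNA at the one-cell stage. Use DAPI for nuclei unless your carriers already have H2B-mCherry, as there's no time to cross it in.
- Fix at about 3 and 8 somites in 4% PFA overnight at 4°C, avoiding methanol, which ruins phalloidin staining. Match by somite number so that general delay doesn't mimic a defect.
- Deyolk, flat-mount dorsal side toward the coverslip, and take 40x stacks in 1 to 2 µm steps at the same somite level.
- Count cells across at five positions, blind to genotype, and average per embryo. Also measure length-to-width ratio and orientation for about 30 cells. A wider notochord with rounder, poorly aligned cells points to defective mediolateral intercalation.
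- Aim for 12 to 15 embryos per group per stage across three clutches. At ten minutes each, that's about three weeks of slots. Unless mutants are obvious, genotype a piece of head first so you don't mostly image siblings.

Allow two weeks for setup, four for imaging and two for analysis. Use a spare session for 60 to 90 minute movies from tailbud stage, at two-minute intervals, since you need to see neighbor exchange to say how intercalation fails.

Run your in situs alongside as a fallback, since they cost no confocal time, though width alone can't separate cell arrangement from cell size or number. Kaede is the better choice if the notochord looks normal and you want to test convergence of lateral mesoderm.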